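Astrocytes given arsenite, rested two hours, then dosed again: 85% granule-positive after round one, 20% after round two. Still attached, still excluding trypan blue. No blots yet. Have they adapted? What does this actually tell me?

Possibly, and adaptation is my best bet, but so far you only know that fewer cells form visible granules on rechallenge. Attachment and trypan blue exclusion show intact membranes, which does not establish recovery or protection.

The likeliest mechanism is that round one induced GADD34, which promotes eIF2α dephosphorylation and blunts the second response, perhaps helped by HSP70. Recovery from arsenite can also move nuclear RNA-binding proteins such as HuR into the cytoplasm, where they may keep released mRNA soluble, though this is unproven as a cause and needs checking in astrocytes. Alternatively, the cells may be too injured or energy depleted to assemble granules, or translation may never have restarted, leaving few polysomes to release mRNA.

Repeat with samples taken untreated, after round one, after the rest and after round two, alongside matched cells getting their first dose at the second time point. Stain for G3BP1 and HuR, checking that granules clear during the rest, and blot for phosphorylated and total eIF2α, GADD34 and HSP70. Measure translation with 10 µg/mL puromycin for the last ten minutes, in separate wells because it can promote granules.

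If translation recovers and then resists the second dose, with less eIF2α phosphorylation, that supports adaptive feedback. If it recovers and shuts down again without granules, assembly itself has changed, and a lower nuclear to cytoplasmic HuR ratio in the granule-free cells would fit relocation. If translation stays low throughout, recovery was incomplete.

Add rests of 6 and 24 hours to see whether responsiveness returns, and count surviving cells a day or two after rechallenge before calling it tolerance.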